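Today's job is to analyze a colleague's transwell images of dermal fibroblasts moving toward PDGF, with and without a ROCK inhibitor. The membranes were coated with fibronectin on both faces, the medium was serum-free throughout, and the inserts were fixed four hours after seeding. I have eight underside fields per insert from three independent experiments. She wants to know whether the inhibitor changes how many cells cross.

An underside count includes only cells that both crossed and stayed attached. That matters when an assay lasts a day or more, especially with serum on top, because cells can drop into the lower well and a cytoskeletal drug can change how many do. These inserts were fixed after four serum-free hours, which leaves little opportunity to cross and then let go. I will use the ordinary underside count, average the fields for each insert, and compare inhibitor with vehicle, treating the independent experiments as my replicates.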